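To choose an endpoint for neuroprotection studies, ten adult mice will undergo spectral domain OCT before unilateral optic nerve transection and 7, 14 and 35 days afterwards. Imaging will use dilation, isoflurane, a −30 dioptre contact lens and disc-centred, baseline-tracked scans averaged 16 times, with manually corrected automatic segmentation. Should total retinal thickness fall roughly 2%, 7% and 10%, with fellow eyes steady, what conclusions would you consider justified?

A mouse retina is roughly 200 to 220 micrometres thick, so these changes correspond to about 4, 15 and 21 micrometres. If they proved misleading, one candidate would be variation in positioning or segmentation between sessions. With tracked, averaged and corrected scans, that variation should be roughly a few micrometres per eye. It could blur the day 7 result, but explaining the later values would require a much larger, progressive error confined to operated eyes. The steady fellow eyes make that unlikely.

Fellow eyes cannot reveal damage to the blood supply during surgery, which would also thin only the operated retina. Substantial ischaemia, however, usually causes early swelling followed by more severe thinning that extends into the inner nuclear layer. A gradual loss of about 20 micrometres fits the removal of ganglion cell axons, bodies and dendrites from an inner complex roughly 60 to 70 micrometres thick. Vascular injury is therefore an unlikely main explanation, and the existing scans can confirm that the deeper layers are preserved.

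The remaining risk lies in reading thickness as a cell count. Ganglion cells contribute only a small share of the retina, and debris clearance and glial responses delay thinning. Roughly half may already be dead at day 7, so a 2% change would not mean that most remain available for rescue.

The justified conclusion is that transection causes real, progressive retinal thinning that OCT can follow, marginal at day 7 and clear by days 14 and 35. Day 35 offers the largest signal, while day 14 provides about 70% of it sooner. A treatment that halved thinning would preserve roughly 10 or 7 micrometres, respectively. Either is a reasonable structural endpoint, with inner retinal thickness improving specificity and terminal ganglion cell counts supporting any claim about survival.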